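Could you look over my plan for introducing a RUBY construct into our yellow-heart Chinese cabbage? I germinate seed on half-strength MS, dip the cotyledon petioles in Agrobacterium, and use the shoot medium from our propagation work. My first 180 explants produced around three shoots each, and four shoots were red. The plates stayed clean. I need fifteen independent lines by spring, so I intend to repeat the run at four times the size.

Make two changes before scaling up, or you will carry the same losses into a bigger batch. Agrobacterium infection itself commonly costs one to two thirds of the shoots.

First, put 50 µM tenoxicam in the germination medium only. This can lift shoot numbers by a third or so. Since the drug lowers plant defences, the co-cultivation plate looks like its natural home, but expect no benefit there or in the shoot medium. Defences may need to be down before the bacteria arrive.

Second, your propagation recipe may supply too little auxin for infected tissue. Leave cytokinin alone, plate inoculated petioles on your present NAA and three higher concentrations, and adopt the best.

Use a two-second dip at OD600 0.2 and three days of darkness at 23 °C. Then induce shoots with silver nitrate and an antibiotic to clear the bacteria, relying on red colour in place of kanamycin or hygromycin.

Support for tenoxicam is still narrow. Check it against solvent with three replicates of 50 explants, counting at 25–30 days. Treat red shoots from one explant as one line until genotyped.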